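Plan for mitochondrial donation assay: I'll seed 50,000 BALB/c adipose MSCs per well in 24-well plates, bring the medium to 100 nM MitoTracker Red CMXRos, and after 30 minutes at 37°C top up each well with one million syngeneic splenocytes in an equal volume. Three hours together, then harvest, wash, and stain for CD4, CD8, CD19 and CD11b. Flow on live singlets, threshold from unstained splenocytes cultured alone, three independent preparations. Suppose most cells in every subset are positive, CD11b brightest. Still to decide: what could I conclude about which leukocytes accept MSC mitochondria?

MitoTracker Red CMXRos is a membrane-permeant cation that accumulates in any polarized mitochondrion, where its chloromethyl group reacts with thiols and holds it in place. It reports donation only if the donor cells are the sole source of label.

Could dye leaking from the MSCs stain the leukocytes? As written, it doesn't even need to leak, because I never remove the staining medium. Adding an equal volume leaves up to about 50 nM, somewhat less after MSC uptake. That is a normal staining concentration, and the splenocytes sit in it for three hours. Washing at harvest won't remove bound dye, and the unstained threshold only accounts for autofluorescence.

Most cells in every subset would therefore be positive with no transfer at all. CD11b cells could be brightest simply through their size and mitochondrial content. Three preparations would reproduce the same artefact, so I could conclude nothing about which leukocytes accept mitochondria.

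I need to label the MSCs separately, wash thoroughly, rest them in fresh medium and wash again before adding splenocytes. Leakage can persist after that, so I'll include splenocytes exposed to cell-free medium conditioned by the washed MSCs for three hours, plus a transwell control. Better still, I'll use MSCs expressing a mitochondrially targeted fluorescent protein and confirm by imaging that labelled mitochondria are inside the recipients before ranking the subsets.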